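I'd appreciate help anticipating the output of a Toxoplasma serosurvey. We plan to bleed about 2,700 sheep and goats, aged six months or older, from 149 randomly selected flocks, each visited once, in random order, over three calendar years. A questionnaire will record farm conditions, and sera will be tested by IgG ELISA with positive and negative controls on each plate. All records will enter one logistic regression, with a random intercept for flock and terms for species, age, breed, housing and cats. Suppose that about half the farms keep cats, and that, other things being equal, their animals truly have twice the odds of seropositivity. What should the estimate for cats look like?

The estimate compares farms with and without cats, so what matters is whether anything else separates those groups. Sampling year is one candidate, since oocyst survival and ELISA lots could both change over three years. To create or erase a twofold effect, however, a large shift would have to coincide with a strong concentration of cat-keeping farms in particular years. Random visiting order puts roughly 25 farms of each kind in each year, so such shifts should fall on both groups almost equally. The flock intercept absorbs the remaining variation, and a year term is optional.

ELISA misclassification cancels less completely, because equal error rates in both groups pull the odds ratio towards one. With sensitivity and specificity around 95% and moderate prevalence, 2 would become roughly 1.8 to 1.9, a small change beside the sampling error.

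The cat coefficient should therefore be near 0.69, giving an adjusted odds ratio of about 2. Assuming a between-flock standard deviation near one logit, its standard error would be roughly 0.19 and the 95% interval for the odds ratio roughly 1.4 to 2.9. The pooled model should very probably detect the association.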